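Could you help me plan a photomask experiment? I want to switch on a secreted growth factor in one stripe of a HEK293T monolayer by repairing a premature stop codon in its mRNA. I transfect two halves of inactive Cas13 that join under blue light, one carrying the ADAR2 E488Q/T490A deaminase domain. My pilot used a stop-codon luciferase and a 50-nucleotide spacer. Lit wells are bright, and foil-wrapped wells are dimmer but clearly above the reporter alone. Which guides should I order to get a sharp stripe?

Hold the guide order until you have checked the deaminase. A sharp stripe needs little editing under the mask, and light controls only where your enzyme is recruited. Overexpressed hyperactive ADAR2 can repair a stop codon with no guide at all, so new guides may leave most of the background. E488Q/T490A tends to raise both lit and dark signals.

1. Measure the reporter alone (R), the reporter plus the deaminase-bearing half (A), that pair plus the targeting guide (G), and the complete system in darkness (D) and light (L). Match deaminase expression and normalize to a control luciferase on the reporter plasmid.
2. Repeat G with a non-targeting guide. Repeat A with the deaminase fused to an unrelated protein to see whether Cas13 is needed.
3. Estimate guide-independent editing as A−R, the guide's contribution as G−A, and dark reassembly as D−G. These are approximate because the components interact.
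4. If (A−R)/(D−R) is large, as I expect, compare wild-type ADAR2, E488Q and your double mutant. Choose the best L/D that still gives enough editing. This is likely to matter most. You can also test lower deaminase expression.
5. Redesign guides for leak if G−A is substantial. Revisit the split site or dimerizer if D−G is.
6. Tile spacer lengths and mismatch positions in light and darkness. Keep 50-nucleotide designs, which can give more induced editing than 30-nucleotide ones.
7. Sequence RT-PCR products and calculate editing as the guanosine peak divided by the summed adenosine and guanosine peaks.

Plan the stripe around L/D, because the masked cells contain the whole editor and L/R would overstate your contrast. The evidence for this ranking of leak sources is limited to transiently expressed reporter RNA, so repeat the controls by sequencing your growth factor transcript before making masks.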